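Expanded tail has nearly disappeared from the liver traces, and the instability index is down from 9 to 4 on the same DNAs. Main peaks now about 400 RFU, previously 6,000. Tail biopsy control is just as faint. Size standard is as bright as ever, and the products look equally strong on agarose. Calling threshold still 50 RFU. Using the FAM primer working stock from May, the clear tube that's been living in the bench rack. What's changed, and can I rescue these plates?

Your FAM primer has almost certainly photobleached. It still primes, so the agarose yield is normal, but much less of the product fluoresces. The bright size standard argues against an injection or instrument problem, and the faint control points to a shared reagent.

The index fell because of the threshold. At 6,000 RFU, a 50 RFU cutoff kept peaks down to 0.8% of the main allele. At 400 RFU it removes everything below 12.5%, which takes out most of the expanded tail.

The plates should still give you modal repeat sizes, but I'd repeat the PCR for instability measurements:

- Make a fresh working dilution from the frozen, dark master stock in low-EDTA TE at pH 8.
- Test old and fresh primer side by side on the tail control and two previously measured livers. Fresh primer should restore both peak heights and indices. If both are faint, order new labelled primer.
- Rerun the affected samples with the original input and cycle number, since extra cycles favour shorter alleles and alter stutter.

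If the DNA is irreplaceable, try a few wells with two or three times the injection time, or desalt and concentrate the product before loading. You may recover some tail, but a fifteenfold loss is a lot to make up, and longer injections broaden peaks. Accept the rescue only if known samples regain their earlier indices.

Failing that, reanalyse both old and new traces at the same relative threshold. A 20% cutoff is 80 RFU on these plates, so it clears your calling limit and permits a coarse comparison, although it misses the faint expansions. Simply lowering the threshold won't work, because matching your old sensitivity would mean calling peaks at about 3 RFU, down in the noise.

Keep the new primer in small amber aliquots at minus 20. It's also worth plotting control peak heights for every run since May, as gradual fading may have depressed earlier indices too.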